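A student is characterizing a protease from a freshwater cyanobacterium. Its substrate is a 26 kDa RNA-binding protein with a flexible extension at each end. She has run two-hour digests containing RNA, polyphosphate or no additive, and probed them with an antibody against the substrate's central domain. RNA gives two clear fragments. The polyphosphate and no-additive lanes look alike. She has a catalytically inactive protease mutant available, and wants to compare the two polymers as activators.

**Question 1. The usual approach is to score loss of the full-length western band, with RNA as the positive control. What is wrong with that?**

It assumes that both polymers promote equally deep cuts. Polyphosphate might instead make the enzyme remove just 2 kDa from one end. The product would retain over 90% of its mass, bind the antibody normally and possibly run with uncut protein, while the released piece would be invisible. The RNA control says nothing about detecting such a cut, so the polyphosphate result is inconclusive.

**Question 2. How should she redesign the experiment?**

The decisive change is to put the label on the piece that leaves. Since she does not know which extension is preferred, she should prepare two substrates, each with one Cy5 on a cysteine at one extreme end. She should remove free dye thoroughly, because it can mask small peptides, then compare the two and keep the version whose label is released faster.

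She should sample from time zero to two hours at fixed salt, pH and temperature, alongside reactions lacking polymer, lacking enzyme or containing the inactive mutant. The samples go on a Tris-Tricine gel, stopped with the front still on it. She must scan from wells to front before staining, since small peptides can wash out.

**Question 3. How does she identify and rank the activators?**

A polymer activates if any product, including the smallest, builds up above the no-polymer and no-enzyme controls. Products should rise as full-length signal falls, and cleavage with the inactive mutant would suggest a contaminating protease.

She then divides full-length fluorescence by its starting value and fits F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. The ranking follows k(1 − P), the initial rate. Fragment sizes and any protease self-cleavage are reported separately, and the conclusions apply only to the polymer lengths, salt and substrate tested.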